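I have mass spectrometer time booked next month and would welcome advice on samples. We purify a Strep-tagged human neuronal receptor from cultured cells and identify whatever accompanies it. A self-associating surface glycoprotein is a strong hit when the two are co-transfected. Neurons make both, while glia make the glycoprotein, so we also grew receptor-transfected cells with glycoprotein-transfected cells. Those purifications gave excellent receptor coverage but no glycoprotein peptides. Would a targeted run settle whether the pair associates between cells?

Change the samples first. The receptor may capture a neighbour's glycoprotein only when its own cell also makes that glycoprotein, as neurons do. Greater sensitivity cannot reveal a complex that never assembled.

Co-transfect the receptor with human glycoprotein, and put the mouse orthologue in a separate population. Confirm that the mouse protein associates with your receptor when co-expressed in a separate test, and that it yields detectable unique peptides. Mix the populations a day after transfection and harvest two days later. Run receptor-only cells with mouse-expressing neighbours in parallel, at matched expression.

Then target the mouse-specific peptides and divide their intensity by that of the recovered receptor. Exclude shared peptides, since they could come from the receptor's own cell.

Require a ratio above both an empty-vector neighbour control and a pool of separately prepared lysates, with a clean receptor-free purification. Enrichment only when receptor cells carry human glycoprotein supports the requirement, without proving direct contact. There is little precedent to predict the outcome, so keep both arms.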